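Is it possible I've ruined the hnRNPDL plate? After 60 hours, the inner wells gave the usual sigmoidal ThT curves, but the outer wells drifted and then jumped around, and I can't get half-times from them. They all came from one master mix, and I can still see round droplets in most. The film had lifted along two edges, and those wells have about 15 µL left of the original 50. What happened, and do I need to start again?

You've lost the outer wells, but probably not the experiment. They evaporated where the film lifted, concentrating protein, salt and dye more than threefold and shifting the meniscus. Exclude them even if they contain droplets, because their kinetics can't be corrected.

Keep the inner wells if they still hold close to 50 µL and their half-times show no trend towards the edges. You only need to repeat conditions left without controls or about three good replicates.

Next time, fill the outer two rows and columns with water and keep samples in the middle. Press optical film onto a dry rim with a roller, or heat seal it, and use a heated lid if available. Weighing the plate before and after gives a quick check on evaporation.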